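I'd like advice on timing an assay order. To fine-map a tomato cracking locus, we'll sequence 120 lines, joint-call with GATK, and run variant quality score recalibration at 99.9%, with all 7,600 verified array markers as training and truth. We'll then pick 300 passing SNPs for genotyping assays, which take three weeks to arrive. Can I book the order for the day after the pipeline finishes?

Your date relies on an automatic pass mark, set by reference examples whose quality in your experiment nobody will have inspected. Genuine references can give poor signals, and a rule made to pass nearly all of them becomes lenient towards poor signals everywhere.

For you, those references are array SNPs, several percent of which may be badly called in your reads. The tranche can discard only 0.1%, so its cutoff falls, and the model probably learns their defects as well. Some of your 300 assays could then target SNPs that don't exist. I can't say how many, since the evidence is indirect, but replacing them would cost another three weeks.

Put a pause between joint calling and recalibration, and use it to hard-filter the markers on your own annotations. Extract their records, plot the distributions, and remove those with QD < 2, FS > 60, MQ < 40 or SOR > 3. Count the survivors and use them alone as training and truth when recalibrating the raw calls. Leave a few more days to check population clusters and linkage disequilibrium decay against your best-covered samples, trying a stricter tranche if they look noisy, and book the order for after that.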